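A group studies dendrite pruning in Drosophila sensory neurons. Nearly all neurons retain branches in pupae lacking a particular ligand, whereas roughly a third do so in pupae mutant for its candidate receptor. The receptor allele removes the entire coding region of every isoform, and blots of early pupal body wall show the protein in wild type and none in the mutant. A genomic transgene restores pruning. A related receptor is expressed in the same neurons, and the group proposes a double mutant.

**When would a mild receptor phenotype be a poor reason to look for a second receptor?**

It misleads when the supposed null still makes protein, as can happen with a promoter deletion or a frameshift that spares an isoform. The remaining receptor may do most of the work, so the gene seems less important than it is.

**Could that explain this gap?**

It could not. The allele has no coding sequence left, and protein is absent from the relevant tissue at the time of pruning. Rescue also ties the defect to this gene. The mild phenotype reflects complete loss of the receptor, so there is no need to make another allele.

**How should the group proceed?**

They should build the double mutant as proposed, using a null for the related receptor too. They should score penetrance and severity beside both single mutants, the ligand null and wild type. If the double exceeds both singles and approaches the ligand null, overlapping receptor function is supported. If it shows no enhancement, they should consider other candidates.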